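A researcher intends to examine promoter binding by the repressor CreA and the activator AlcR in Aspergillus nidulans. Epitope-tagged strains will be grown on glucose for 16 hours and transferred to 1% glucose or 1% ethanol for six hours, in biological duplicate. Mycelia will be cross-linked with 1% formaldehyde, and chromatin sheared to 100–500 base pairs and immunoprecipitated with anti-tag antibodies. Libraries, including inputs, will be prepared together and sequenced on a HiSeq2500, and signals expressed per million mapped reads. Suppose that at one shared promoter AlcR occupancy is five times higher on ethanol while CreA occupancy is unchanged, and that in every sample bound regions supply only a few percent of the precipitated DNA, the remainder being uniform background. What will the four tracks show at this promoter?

The AlcR track will show a peak roughly five times higher above background on ethanol than on glucose. The two CreA tracks will show peaks of about equal height.

Scaling per million reads measures a region's share of the library, so it could distort the comparison if a change in total binding substantially altered the denominator. Here, however, bound regions supply only a few percent of every sample. Uniform background supplies the rest and acts as a nearly constant reference. For example, if the bound fraction rose from 1% to 5%, the background's share would fall only from 99% to 95%, and a fivefold increase would read as about 4.8-fold. That is smaller than ordinary variation between replicates.

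Scaling also corrects for sequencing depth, preparing the libraries together limits batch differences, and each protein is compared with itself at the same sequence using the same antibody. The tracks will therefore correctly show AlcR binding rising on ethanol while CreA remains bound.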